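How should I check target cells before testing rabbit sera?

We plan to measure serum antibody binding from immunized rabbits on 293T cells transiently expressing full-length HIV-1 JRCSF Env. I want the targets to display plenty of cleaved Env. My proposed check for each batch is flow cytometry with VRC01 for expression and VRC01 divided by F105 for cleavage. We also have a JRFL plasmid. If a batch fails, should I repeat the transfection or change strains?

Check expression with 2G12 or PGT121, and judge PGT151 and F105 separately against that signal. Your proposed check would reject good batches. JRCSF is well expressed on transfected 293T cells and behaves as efficiently cleaved, but barely stains with VRC01 or b12. Both antibodies do neutralize its pseudovirus, though less potently than that of JRFL. With F105 also near background, the ratio tells you nothing.

Here is how to set it up.

1. Transfect JRCSF and JRFL in parallel, and keep mock-transfected cells for background.

2. Stain separate aliquots with 2G12, PGT151, F105 and VRC01. Read expression from 2G12, which binds outside the CD4 binding site.

3. Compare PGT151 with 2G12, then F105 with 2G12. Strong PGT151 and weak F105 support cleavage, albeit indirectly. Don't expect dramatic contrasts, since cleavage-blocked JRCSF keeps about half its PGT151 binding and only about doubles its non-neutralizing binding.

4. Compare the strains. If JRCSF matches JRFL for 2G12 and PGT151 and has low F105, much weaker VRC01 staining points to a misleading ratio.

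5. If you want confirmation by immunoprecipitation, process the mock cells too. A 2G12 pull-down with wild-type JRCSF can show a nonspecific band close to gp120.

6. If you need VRC01 or b12 as a positive staining control, replace asparagine 197 with aspartate. The glycosylation site there limits their binding, probably because the glycan blocks access. The substitution restores binding with similar expression. The low F105 signal is a separate matter, as it stays low without that site and rises when cleavage is blocked.

Weak VRC01 staining is no reason to retransfect or switch strains. Stay with JRCSF, and release batches for serum testing on the 2G12, PGT151 and F105 results.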